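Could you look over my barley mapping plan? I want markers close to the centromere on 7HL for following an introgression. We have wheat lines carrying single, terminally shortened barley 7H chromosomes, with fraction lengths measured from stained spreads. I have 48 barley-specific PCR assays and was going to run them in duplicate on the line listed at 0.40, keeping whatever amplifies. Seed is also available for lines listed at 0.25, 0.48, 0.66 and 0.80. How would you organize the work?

Spend those duplicate wells on the longer chromosomes. Your 0.40 line could carry a reattached piece from near the tip that staining would miss. Its markers would amplify in both replicates and end up in your centromeric set.

First confirm the arm using wheat alone, the intact 7H addition and the telosomic additions. Then run every assay on the 0.40, 0.48, 0.66 and 0.80 lines. Accept a marker as proximal to the 0.40 break only when all four are positive. Call it distal when the 0.40 line is negative and the others form a consistent series.

Repeat any isolated result where 0.40 is positive and a longer chromosome is negative. If several markers share that pattern, group them as a probable retained fragment and position them using the other lines. The 0.25 line cannot resolve this, since absence there also fits an ordinary location between 0.25 and 0.40.

Finally, arrange the lines in the order that leaves the fewest contradictions, even if it disagrees with the listed values, and check your chosen markers against the barley assembly.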